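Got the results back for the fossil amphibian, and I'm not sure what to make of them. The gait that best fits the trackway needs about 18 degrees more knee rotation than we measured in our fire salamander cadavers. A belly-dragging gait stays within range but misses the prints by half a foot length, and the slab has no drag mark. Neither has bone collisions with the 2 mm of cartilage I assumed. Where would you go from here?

I'd keep the gait that fits the trackway as the working hypothesis, because 18 degrees alone can't exclude it. Living salamanders can walk outside the range measured in a few cadavers, and a fire salamander is only a rough guide to your fossil's knee. Missing the prints by half a foot length is stronger evidence, although a drag mark could be absent if the slab is an undertrack.

First, check how the salamander range was measured. Long-axis rotation depends on flexion, so compare at the knee angle where the excess occurs, with matching axes and zero poses. If you only moved one axis at a time, remeasure with combined rotations. Even then, cautious torques and individual differences can leave the range too narrow, so see whether your cadavers' limits differ from one another by as much as your excess.

Then refit both gaits with the knee capped at the salamander limit, and again with it widened by that spread, letting hip rotation, ankle rotation, trunk bending and body height vary. Repeat with 1, 2 and 4 mm of cartilage and about 10 percent either way on body size, since the trackmaker was probably a different individual. If the prints can be matched within their stride-to-stride scatter, the conflict disappears. The lack of collisions says little, because cartilaginous joints constrain motion poorly in bone-only models.

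Either way, compare the knee poses over the whole stride with published X-ray kinematics of walking salamanders, iguanas and caimans, since poses used in life are the better test. Should the rotation far exceed those too, reconsider the trackmaker. Report the minimum knee rotation each gait requires, and the fits under both sets of limits.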